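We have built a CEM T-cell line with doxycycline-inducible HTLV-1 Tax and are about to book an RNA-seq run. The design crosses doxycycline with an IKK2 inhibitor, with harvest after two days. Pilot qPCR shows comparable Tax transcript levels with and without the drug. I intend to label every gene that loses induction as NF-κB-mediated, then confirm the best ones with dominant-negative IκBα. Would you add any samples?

I would add a doxycycline dilution series without inhibitor. Tax stability in T cells relies on NF-κB, so your drug can lower the protein despite an inducible promoter and level transcripts. Genes induced through other pathways could then land on your list. Confirmation with IκBα or an NF-κB-defective mutant would carry the same bias.

This effect is not seen consistently across labs, so run a quantitative Tax western on the pilot first. Unchanged protein lets you skip the series.

Otherwise, choose doses that span the Tax level in inhibited cells, and split every harvest between sequencing and a blot in the linear range. For each gene, fit fold change against measured Tax protein in the uninhibited series. Read the expected fold change, E, at the inhibited sample's Tax level, and compare its observed fold change, O, using (O − 1) / (E − 1). Use unlogged values.

Scores well under one support additional NF-κB involvement, whereas scores near one are compatible with Tax depletion alone. Mark genes with E near one as unresolved.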